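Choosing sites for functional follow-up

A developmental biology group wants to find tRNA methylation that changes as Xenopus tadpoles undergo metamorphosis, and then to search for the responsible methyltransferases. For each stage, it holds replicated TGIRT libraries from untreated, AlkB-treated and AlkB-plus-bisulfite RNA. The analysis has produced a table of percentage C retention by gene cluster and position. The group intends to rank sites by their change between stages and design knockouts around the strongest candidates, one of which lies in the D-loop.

A ranking is useful only if the changes belong to cytosines. In a cluster containing both C-encoding and U-encoding genes, retention is approximately f·m + (1−f)·e. Here f is the C-encoding share of transcripts, m is their resistance to conversion, and e is the frequency with which the U-encoding transcripts read as C. That frequency can be large at positions 20, 20a and 20b, where TGIRT misreads AlkB-resistant acp3U.

A shift in gene expression or uridine modification can therefore look like regulated methylation. Suppose m is zero and e is 0.4. If f drops from 0.75 to 0.25, retention rises from 10% to 30%. Dividing by f makes matters worse, giving about 13% and 120%. A knockout programme could then pursue an enzyme for a mark that is absent.

Prepare the table as follows before ranking it.

1. Identify candidates at which expressed members disagree between C and T.
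2. Determine f separately for every stage and replicate from AlkB-only reads. Distinguish members by other positions, never by the candidate base.
3. Determine e for each sample from its U-encoding reads without bisulfite. Clusters with only U at the site offer an approximate guide when members are indistinguishable.
4. Compare untreated and AlkB-only reads. Surviving mismatches at U suggest acp3U, and vanishing ones at C suggest m3C. Both may occur in one cluster.
5. Keep a mixed site only if reads independently attributed to C-encoding genes resist conversion, or the total is clearly above (1−f)·e.
6. Screen for unconverted stem runs and 5′ trimming effects, taking extra care outside the known positions 34, 38, 48–50 and 72.
7. Rank the survivors by change in m, measured directly in the assigned reads or estimated as [retention − (1−f)·e]/f. This estimate is unstable when f is small.

A mixed position 20 that fails should be reported as probable uridine misreading and removed from the knockout plan. Attributing it to acp3U remains an inference until tested, for example by mass spectrometry.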